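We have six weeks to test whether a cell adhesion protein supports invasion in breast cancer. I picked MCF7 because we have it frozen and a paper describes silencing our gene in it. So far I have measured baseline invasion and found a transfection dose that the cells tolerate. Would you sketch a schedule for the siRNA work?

Most people would begin by transfecting the published siRNAs and measuring percentage knockdown. That can look successful with almost no target present, because relative qPCR scales the control to one however weak it is. Make the schedule conditional on abundance.

1. Today, gather untreated or vehicle-treated MCF7 samples from several RNA-seq studies on other topics. Flag doubtful cell identities.
2. Convert your gene and the housekeeping gene TBP to parts per million: 1,000,000 × gene value / protein-coding total. If yours repeatedly falls below about one while TBP is well detected, shortlist expressing lines now. That agreement outweighs one functional paper.
3. Next, test your stock and the candidates by intron-spanning qPCR, with positive, no-reverse-transcriptase and no-template controls. A Ct in the mid-thirties, or five or more cycles behind TBP, is an approximate warning. Check protein with an antibody validated on positive and negative lysates.
4. Transfect only a clearly expressing line. Your own MCF7 qualifies if it passes, whatever the public data say.
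5. Finish by confirming protein loss, agreement between independent siRNAs, and rescue with an siRNA-resistant construct.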